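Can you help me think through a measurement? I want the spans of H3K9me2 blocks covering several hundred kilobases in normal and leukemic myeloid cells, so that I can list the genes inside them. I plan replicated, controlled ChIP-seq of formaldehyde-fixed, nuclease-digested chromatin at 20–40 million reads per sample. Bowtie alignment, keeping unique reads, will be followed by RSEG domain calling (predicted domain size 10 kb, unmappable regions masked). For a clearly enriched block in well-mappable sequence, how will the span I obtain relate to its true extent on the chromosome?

The reported span is the distance between two transitions in read density, so its accuracy depends on how well each edge is located. At 20–40 million reads, average coverage is roughly 7–13 reads per kilobase before filtering, or around a hundred per 10 kb. Clear enrichment over several hundred kilobases is therefore well supported, and nuclease fragments are far too short to blur it appreciably.

The 10 kb setting might seem to impose a size on the result. However, RSEG uses a hidden Markov model, in which that value sets a starting expectation for how often states switch. It is not a maximum length. Continued enrichment favours remaining in the enriched state, and leaving and re-entering carries a penalty. Breaking up a block would require sustained stretches that resemble background. An occasional internal dip may do this, but wholesale chopping into 10 kb pieces is unlikely. Rerunning at 50 or 100 kb would identify any sensitive calls.

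Enrichment is also judged against each sample's own background and control, and differences in digestion or immunoprecipitation efficiency between normal and leukemic cells need not cancel. These barely move a sharp edge but can shift a gradual one, perhaps by tens of kilobases. That matters for small boundary differences, but little for the overall span.

Finally, the coordinates belong to the reference genome, which a leukemic chromosome may not match. A deletion or rearrangement would have to intersect the particular block to alter its span. That is uncommon in primary samples with simple karyotypes, though it deserves checking in heavily rearranged lines.

For a clearly enriched, well-mappable block, the called span should closely match its true extent in the cell population, with each edge uncertain by roughly a few kilobases to a few tens of kilobases. Listing the genes inside is sound. Use boundaries shared by replicates, inspect short gaps between adjacent calls, and mark genes at the edges as provisional.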